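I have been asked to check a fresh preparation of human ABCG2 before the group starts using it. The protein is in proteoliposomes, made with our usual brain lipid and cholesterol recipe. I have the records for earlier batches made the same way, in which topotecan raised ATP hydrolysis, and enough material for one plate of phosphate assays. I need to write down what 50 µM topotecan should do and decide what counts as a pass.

A rushed check could pass this batch just because it releases phosphate, which a contaminating ATPase would also do. I need to see a response to drug.

Can I predict its direction from our records? That becomes unsafe when the membrane system changes. In nanodiscs, empty ABCG2 cycles so quickly that topotecan lowers the rate despite being a substrate. But this batch is in liposomes, with the same lipids and test compound as before. The records apply, and I expect ordinary stimulation.

I will run replicate wells with solvent alone, 50 µM topotecan, 50 µM estrone-3-sulfate and the inhibitor Ko143, all at 37 °C with 2 mM ATP and 10 mM MgCl₂. I will match the solvent throughout, subtract protein-free blanks and take slopes from the linear part of each time course.

The batch passes if both substrates stimulate, Ko143 suppresses activity, and the rates per milligram fall within our usual range. If topotecan fails to stimulate, I will check the drug stock and the reconstitution.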